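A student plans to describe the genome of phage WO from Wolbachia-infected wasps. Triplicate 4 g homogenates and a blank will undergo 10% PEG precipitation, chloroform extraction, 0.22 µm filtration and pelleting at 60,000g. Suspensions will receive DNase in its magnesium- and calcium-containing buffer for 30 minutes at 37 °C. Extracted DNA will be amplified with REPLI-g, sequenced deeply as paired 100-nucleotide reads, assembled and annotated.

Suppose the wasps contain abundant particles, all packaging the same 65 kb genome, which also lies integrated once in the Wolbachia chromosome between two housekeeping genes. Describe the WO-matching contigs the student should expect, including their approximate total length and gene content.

The student should expect one or a few high-coverage WO contigs totalling roughly 65 kb, with essentially the same sequence in all three replicates and no substantial counterpart in the blank. They should carry genes for terminase, portal, capsid, baseplate and tail proteins, a site-specific recombinase, and replication and regulatory functions. Accessory genes, typically including ankyrin-repeat proteins, and many hypothetical proteins are also likely. The two flanking housekeeping genes should not be part of the phage genome.

This follows from what the preparation selects. PEG and centrifugation concentrate the particles, chloroform disrupts membranes, and filtration removes remaining cells. DNase, supplied with the ions it needs, then digests exposed wasp and Wolbachia DNA while capsids protect the packaged genome. Because the particles are abundant and all contain the same sequence, deep sequencing should cover it many times over. Uneven REPLI-g amplification and repeats longer than the paired reads can span may split the assembly, but should change its total length little.

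Could the integrated copy lead the assembler to attach the neighbouring bacterial genes? For that to happen, reads crossing the prophage boundaries would have to compete in number with reads from packaged DNA. Here they can come only from the small amount of chromosome that survives purification, so they should be heavily outnumbered. Amplification chimeras are also individually rare and occur at scattered positions, so they would not consistently support those particular joins. Any residual flanking sequence should have far lower coverage than the phage.

If the packaged genome is circularly permuted, or its ends join, the contig may begin at an arbitrary point and read across the rejoined attachment site. Its gene order would then look rotated relative to the prophage, while representing the same 65 kb genome.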